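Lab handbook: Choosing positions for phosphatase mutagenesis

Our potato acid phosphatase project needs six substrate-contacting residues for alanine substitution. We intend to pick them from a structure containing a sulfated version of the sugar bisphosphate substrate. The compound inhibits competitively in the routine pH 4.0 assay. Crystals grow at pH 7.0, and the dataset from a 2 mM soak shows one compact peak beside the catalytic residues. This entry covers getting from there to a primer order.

Repeat the soak at the pH of strongest inhibition before choosing residues. The present peak may be free phosphate, because charged mimics can weaken about a hundredfold over 2.5 pH units, even where substrate still binds.

1. Measure IC50 from pH 7.0 down to 3.0 at fixed substrate concentration, since the activity optimum does not predict analogue binding. Correct for competition using each pH's Km: Ki = IC50/(1 + [S]/Km).
2. Transfer grown crystals to the most inhibitory pH they tolerate. Use fresh precipitant solution with about 0.6 M buffer, so that carryover and ligand cannot shift it.
3. Include nearly saturating inhibitor, because competing ions and packing can reduce occupancy. Try 10–25 minutes.
4. Cryoprotect with pH, buffer and inhibitor unchanged, or the compound may leave.
5. Select residues only when an omit map shows the entire ligand, since a lone ion reveals no sugar contacts.

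These starting conditions have limited support, so let the measurements in step 1 decide the pH.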